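Read hastily, a blank spot on a lipid-spotted membrane says that the test protein doesn't bind. Yet coating the membrane with blocking protein beforehand can erase real binding, possibly by covering the small lipid heads.

Likewise, nerve terminals can look emptied of alpha-synuclein while retaining it, when the antibody binds at the edge of the protein's aggregating core. Clumping possibly hides that site. In both cases, I would mistake inaccessible for absent.

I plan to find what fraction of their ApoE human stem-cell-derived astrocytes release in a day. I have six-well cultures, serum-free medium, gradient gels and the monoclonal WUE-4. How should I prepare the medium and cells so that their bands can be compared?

I would be trusting one binding site across two differently processed pools, and whichever is more covered will read low. ApoE corresponds to the lipid or synuclein, and its sialic acids possibly to the covering. These are covalently attached, so changing the blocking order won't help.

WUE-4 under-detects sialylated ApoE even after SDS-PAGE, and liver cells can secrete a much more sialylated form than they retain. I suspect I would underestimate astrocyte release too. I'll lyse in 1% Triton X-100 with protease inhibitors, split both lysate and medium, and incubate with broad-specificity neuraminidase or buffer for an hour at 37°C. Pairs go on one gel, where a larger gain in medium would confirm my suspicion. I'll calculate medium/(medium + lysate) from digested signals scaled to the whole culture.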